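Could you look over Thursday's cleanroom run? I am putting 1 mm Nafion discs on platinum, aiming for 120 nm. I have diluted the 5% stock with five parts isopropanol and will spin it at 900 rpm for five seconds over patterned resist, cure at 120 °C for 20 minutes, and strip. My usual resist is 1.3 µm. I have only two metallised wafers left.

Make one change: use 15–20 µm of AZ 4620. Being ten times taller than the finished disc may not suffice, because your 120 nm starts as roughly 40 µm of dispersion. High walls should surface while that liquid still flows, isolating the discs, whereas submerged ones encourage a connected film that peels them off.

Keep your spin and cure, but rehearse on a scrap, since the evidence is only one group's process experience. Establish stripping conditions there, look for lost discs, bridges and rims, and measure thickness within the discs before committing a wafer.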